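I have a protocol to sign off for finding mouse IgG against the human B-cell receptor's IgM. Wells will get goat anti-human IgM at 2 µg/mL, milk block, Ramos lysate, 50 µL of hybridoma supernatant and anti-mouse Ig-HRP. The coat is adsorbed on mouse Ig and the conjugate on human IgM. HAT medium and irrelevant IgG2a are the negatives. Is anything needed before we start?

The reagents are cleaned against, and tested with, stand-ins for the real samples. How good are those stand-ins? If the clean-up and the control both underrepresent one component, a reaction with that component survives the first and escapes the second.

Bulk mouse Ig is chiefly IgG, and my control is IgG, whereas a fusion also yields IgM. Goat antibodies that see both human and mouse μ probably remain in the coat. Any mouse IgM they hold would be detected quite correctly by the conjugate, however well adsorbed it is. I could have perfect negatives and a freezer full of irrelevant clones.

So it isn't ready. This kind of capture serum can bind mouse IgM despite its label, and a dark well might tell me only the antibody's class. I'll try our lot with irrelevant mouse IgM at a supernatant-like concentration, omitting lysate and coat in turn. Signal that survives the first omission but vanishes with the second points to the coat.

I'll also write in duplicate plates with protein G-HRP, to leave IgM undetected, and coat them with F(ab')2 so that there is no goat Fc for it to bind. The original plates remain for weaker IgGs, with isotyping to settle disagreements. I'll sign once the new plates put irrelevant IgM at background and keep a known mouse IgG against human IgM positive.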